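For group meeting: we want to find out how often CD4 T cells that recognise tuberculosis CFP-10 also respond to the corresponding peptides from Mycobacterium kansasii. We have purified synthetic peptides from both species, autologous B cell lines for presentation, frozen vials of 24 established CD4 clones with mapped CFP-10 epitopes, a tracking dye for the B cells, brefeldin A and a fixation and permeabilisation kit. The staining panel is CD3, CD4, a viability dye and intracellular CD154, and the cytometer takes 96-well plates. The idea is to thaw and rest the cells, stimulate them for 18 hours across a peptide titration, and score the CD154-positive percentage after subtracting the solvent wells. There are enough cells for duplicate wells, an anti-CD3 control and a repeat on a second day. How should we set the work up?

Established clones should respond in tens of percent, so a few thousand live cells per well will give us ample precision, and duplicates are enough. The tracking dye keeps B cells out of the denominator. Recently expanded clones may carry some CD154, but resting should lower it, and the solvent and anti-CD3 wells will show how much range remains.

Timing matters more. CD154 rises within a few hours, then reaches the surface and is lost on contact with CD40, which our B cells carry. Adding brefeldin A only near the end of 18 hours risks missing much of the response. Adding it early should trap the protein without much harm to presentation, since synthetic peptides can load onto class II already at the surface. Sixteen hours of exposure will probably cost some viability, but we gate out dead cells and both peptides face the same conditions.

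Could we overcall cross-reactivity? At 10 µM, a variant that is a hundredfold weaker might still saturate the response, but our titration will expose that. Six tenfold steps for two peptides in duplicate, plus solvent and anti-CD3 pairs, take 28 wells per clone. That makes eight plates and perhaps six to ten hours of acquisition, which is manageable with fixed cells. The larger uncertainty is having 24 clones, which leaves a proportion near one half uncertain by about twenty percentage points, and more if some are sisters. Extra wells would not improve that.

We will run the assay as proposed, with about 50,000 rested T cells and a similar number of dyed autologous B cells per well, and each clone's two peptides on one plate from 10 µM to 0.1 nM. Brefeldin A goes in at two hours and stays until hour 18. After the second day's repeat, we will report how many CFP-10-responsive clones exceeded background with the M. kansasii peptide on both days, alongside each clone's shift in half-maximal dose.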